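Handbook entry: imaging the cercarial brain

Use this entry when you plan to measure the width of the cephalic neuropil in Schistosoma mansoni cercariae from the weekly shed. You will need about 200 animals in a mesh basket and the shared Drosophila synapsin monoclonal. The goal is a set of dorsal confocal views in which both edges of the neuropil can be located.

1. Fix for 2 hours in 4% formaldehyde in artificial pond water, then give 20 minutes in PBS with 1% SDS. This pairing works, though others might too.
2. **Skip our usual Proteinase K treatment, including post-fixation.** It weakens synapsin staining and often blanks nerves in tubulin co-stains, while flame cells still look convincing.
3. Rinse, block to limit background, and apply the monoclonal.
4. For better signal-to-noise than Alexa Fluor secondaries provide, use peroxidase secondary (1:100, 2 hours, room temperature), wash for 2 hours, and develop with fluorescein tyramide (1:50).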